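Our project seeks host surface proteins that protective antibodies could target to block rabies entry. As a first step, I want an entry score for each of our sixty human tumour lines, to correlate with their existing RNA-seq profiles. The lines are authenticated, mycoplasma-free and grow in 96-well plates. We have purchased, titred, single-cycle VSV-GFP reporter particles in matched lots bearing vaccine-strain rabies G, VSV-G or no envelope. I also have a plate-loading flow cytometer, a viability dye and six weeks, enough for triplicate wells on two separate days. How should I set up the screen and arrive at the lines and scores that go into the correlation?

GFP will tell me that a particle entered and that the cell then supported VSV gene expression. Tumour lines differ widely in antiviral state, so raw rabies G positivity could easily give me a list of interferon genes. Before using VSV-G to remove that effect, I need to ask what else its signal measures. It combines support for the core with entry through a different glycoprotein. Wherever that entry happens to be poor, a ratio would make ordinary rabies entry look exceptional, and a VSV-G cutoff could remove a real positive. I cannot predict how many lines are affected, but a few extreme scores could distort a sixty-line correlation.

Every line will therefore get both envelopes and matched no-envelope wells, in triplicate on both days, with saturated conditions repeated after dilution. Reproducible signal above background from either envelope qualifies a line, because either proves that the core functions. Lines with neither remain unresolved.

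I'll score rabies G as −ln(1 − positive fraction), minus background, per stock volume, on a log scale relative to one susceptible reference line. These scores enter a Spearman correlation, with undetectable values tied lowest. A separate VSV-G correlation will flag shared hits, such as interferon genes, that may reflect general permissiveness.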